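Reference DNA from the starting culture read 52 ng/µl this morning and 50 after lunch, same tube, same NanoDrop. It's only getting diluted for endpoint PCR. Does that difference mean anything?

No, that difference doesn't mean anything. A gap of 2 ng/µl is within ordinary NanoDrop repeatability, and endpoint PCR tolerates far larger differences in template.

Call it 50 ng/µl and carry on. A tenfold dilution, such as 5 µl into 45 µl of nuclease-free water, gives about 5 ng/µl, and 1 µl of that is plenty of bacterial genomic DNA for a 25 µl reaction.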